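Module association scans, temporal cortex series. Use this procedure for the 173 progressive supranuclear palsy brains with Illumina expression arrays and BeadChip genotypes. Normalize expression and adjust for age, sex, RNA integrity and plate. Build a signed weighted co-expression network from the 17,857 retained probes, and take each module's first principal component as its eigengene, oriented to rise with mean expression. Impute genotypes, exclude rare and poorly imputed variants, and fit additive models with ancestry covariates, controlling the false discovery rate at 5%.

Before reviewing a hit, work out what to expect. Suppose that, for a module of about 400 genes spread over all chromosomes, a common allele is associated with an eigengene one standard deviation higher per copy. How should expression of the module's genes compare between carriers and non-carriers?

I start with what the eigengene measures. It is a weighted average of about 400 standardized expression profiles. In a signed network, the members are positively correlated, so nearly all the weights should share a sign, and orienting the eigengene to mean expression makes that sign positive. A higher score should therefore mean higher expression across the module.

Could the allele instead regulate one nearby gene, which then drags the score up? Each gene supplies roughly 1/400 of the total weight, perhaps twice that for a hub. If typical members correlate with the eigengene at about 0.6, shifting one gene by a full standard deviation moves the eigengene by only about 0.004 to 0.008 standard deviations. I would need a shift of over a hundred standard deviations in that gene, which is impossible for a common allele. A cluster of neighbouring genes could contribute more, but this module spans all chromosomes. A local gene could drive the others biologically, but then their expression really would change.

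I also wonder about cell composition, since modules in bulk cortex often track neurons or glia, and the covariates do not include cell proportions. An allele that affected neuronal loss or gliosis could move hundreds of transcripts together. That would matter when explaining the hit, but the predicted difference in tissue expression would be the same.

So I expect carriers to show broadly higher expression across the module's genes, with heterozygotes between the two homozygous groups. Each gene's shift per copy should be about its correlation with the eigengene, roughly 0.5 to 0.8 of its own standard deviation for well-connected members and twice that between homozygotes. Hubs should shift most consistently, while a few peripheral genes may show little change. The fold changes may be modest, but the rise should be coordinated and genome-wide.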